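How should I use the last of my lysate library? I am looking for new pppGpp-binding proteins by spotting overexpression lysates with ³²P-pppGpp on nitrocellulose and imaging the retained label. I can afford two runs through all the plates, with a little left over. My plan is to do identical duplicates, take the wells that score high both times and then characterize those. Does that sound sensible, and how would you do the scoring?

Make one run without competitor and the other with 100 µM unlabeled GTP, covering every well in both.

Identical duplicates repeat the same background. Host GTP-binding proteins pick up pppGpp, and overexpressed ones can inflate the plate's standard deviation. A selective binder may therefore miss your cutoff twice and never reach characterization. Where the nucleotides share a site, GTP raises the probe's apparent Kd by a factor of 1 + [GTP]/Kd(GTP), so it should suppress that interference and can uncover new hits.

1. Try both conditions on empty vector, a GTPase and an established selective binder. Adjust the GTP concentration if it fails to reduce the first two while keeping the binder distinguishable.
2. Reserve lysate for both full runs before any repeats.
3. Combine 10 µL lysate with 10 µL of roughly 0.2 nM ³²P-pppGpp in 10 mM Tris pH 7.5, 100 mM NaCl and 5 mM MgCl₂, with or without GTP. Leave it for 10 minutes at room temperature, then spot about 2 µL.
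4. Compute fraction bound = (inner signal − inner area × outer-ring signal per area)/total signal.
5. Compute Z = (fraction bound − plate mean)/plate standard deviation. Treat every plate and condition separately, and omit added controls.
6. Keep wells exceeding 2.5 in **either** run. Demanding both would throw out the newly exposed binders along with real targets that also bind GTP.
7. Treat hits that survive or emerge with GTP as possibly selective, and those that disappear as probable dual binders. Check the raw fractions, because a tighter plate can lift Z by itself.
8. Verify candidates using purified-protein binding curves and unlabeled competitors. Resistance to 100 µM GTP does not establish selectivity at the millimolar levels in cells.

There is little evidence on how many targets this typically adds, or on whether replication or median-based scoring would rescue the same ones. Counting confirmed binders unique to your GTP run will tell you what you gained.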